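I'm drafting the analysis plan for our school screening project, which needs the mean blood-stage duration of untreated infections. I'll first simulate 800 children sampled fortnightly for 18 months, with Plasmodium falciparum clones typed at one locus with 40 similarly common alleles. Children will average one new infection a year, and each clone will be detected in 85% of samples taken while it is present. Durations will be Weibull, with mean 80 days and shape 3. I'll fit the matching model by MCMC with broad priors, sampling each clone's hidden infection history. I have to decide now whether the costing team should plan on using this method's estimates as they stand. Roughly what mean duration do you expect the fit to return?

With 800 children followed for a year and a half, you will simulate about 1,200 new infections. A Weibull with mean 80 days and shape 3 has a standard deviation near 29 days, so a typical infection spans five or six visits and is detected at about five.

Missed detections could make infections look shorter or split them in two. However, two particular consecutive visits are both missed only about 2% of the time, and three about 0.3%. The span from first to last positive will understate duration by roughly 19 days, but your model accounts for those unseen ends when it samples the histories. Gaps within positive runs also give it plenty of information about detectability.

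Entirely unseen infections could push the mean upwards, but only about 0.4% last under a fortnight and about 3% under four weeks. Reinfection with the same allele could merge separate episodes, yet any given allele arrives only once per 40 child-years. The chance of that happening during an 80-day infection is about half a percent. A short gap is therefore overwhelmingly a missed detection, leaving little room to confuse long infections with repeated short ones.

Some infections will cross the start or end of follow-up, but the window is nearly seven mean durations long, and a matching model handles that censoring. Broad priors should carry little weight against roughly a thousand complete episodes. Sampling hidden histories can mix slowly, although here the data confine most start and end dates to a few weeks. Dividing 29 days by the square root of a thousand, with a little added for uncertain dates, gives a standard error near one day.

I expect the fit to return about 80 days, usually between 78 and 82, and I would tell the costing team to plan on using the estimates without correction. Just confirm that chains started from short and long durations agree. I am very confident for this simulation, while accuracy in real children depends on these assumptions holding reasonably well.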